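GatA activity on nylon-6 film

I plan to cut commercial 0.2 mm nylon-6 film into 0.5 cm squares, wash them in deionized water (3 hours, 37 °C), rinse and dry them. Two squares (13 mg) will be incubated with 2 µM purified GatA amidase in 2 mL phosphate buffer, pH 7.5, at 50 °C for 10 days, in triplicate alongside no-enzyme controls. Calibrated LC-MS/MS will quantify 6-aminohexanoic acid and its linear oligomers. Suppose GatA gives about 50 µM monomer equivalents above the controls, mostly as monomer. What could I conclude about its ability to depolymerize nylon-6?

The mass balance sets the scale. At 113 g/mol per repeat unit, 13 mg of nylon-6 contains about 115 µmol of monomer equivalents. A net 50 µM in 2 mL is 0.1 µmol, or 11 µg, which is about 0.09% of the film.

The main question is whether that material came from polymer chains. Commercial nylon-6 retains caprolactam and cyclic oligomers, roughly a few tenths of a percent to a percent or more by mass. Three hours at 37 °C should remove some caprolactam, but will leave much of the slowly diffusing oligomer inside a 0.2 mm film. Ten days at 50 °C allows considerably more to escape. Even a 0.5% residue would supply 65 µg, over five times the signal.

The no-enzyme controls do not correct for this. Rings leach in both sets of tubes, but an assay for linear products misses them until they are opened. If GatA hydrolyzes them, monomer appears only with enzyme, without any polymer being cut. Mostly monomeric product fits this route, although trimming of exposed chain ends could also produce it.

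The result would therefore show that GatA hydrolyzes nylon-derived material, most plausibly residual oligomers, but would not establish depolymerization. To distinguish the sources, film should be incubated without enzyme for ten days at 50 °C, then removed, and the leachate treated with GatA while caprolactam and cyclic oligomers are measured alongside linear products. A similar yield from leachate alone would account for the signal. Continued release from film exhaustively extracted with hot water or methanol, exceeding what its leachate can supply, would support limited attack on the polymer itself.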